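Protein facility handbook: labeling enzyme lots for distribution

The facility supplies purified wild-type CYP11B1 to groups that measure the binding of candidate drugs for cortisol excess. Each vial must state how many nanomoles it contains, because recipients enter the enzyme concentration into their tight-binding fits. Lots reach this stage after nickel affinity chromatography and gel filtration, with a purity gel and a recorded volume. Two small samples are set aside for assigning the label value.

1. Do not label vials from a routine CO difference reading. Much as it helps other P450s, substrate does not secure full dithionite reduction of CYP11B1, so vials would hold more than stated.
2. Bring both samples to roughly 1 µM in 1 cm cells, and scan against enzyme-free blanks throughout. Only absolute spectra reveal unreduced protein.
3. Give the first sample 400 µM 11-deoxycorticosterone and confirm a complete shift to about 392 nm, since leftover imidazole can oppose it. Record A393 × dilution / 0.096 as stock µM. This estimate bypasses reduction but can include inactive heme.
4. Give the second 5 mM Cymal-5 without steroid, because this detergent enables full conversion. Add fresh dithionite, scan, then introduce CO in the hood.
5. At the maximum of the 448 nm band, check that the 392 nm peak is gone, as the calculation assumes complete conversion. Subtract the pre-CO scan and record (ΔA450 − ΔA490) × dilution / 0.091.
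6. Compare the values, choosing the first if reduction was partial or a 420 nm band grew. Multiply µM by vial volume in mL to obtain nanomoles.
7. Validate step 4 spectrally before extending it to variants or CYP11B2, because evidence is thin for the former and lacking for the latter.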